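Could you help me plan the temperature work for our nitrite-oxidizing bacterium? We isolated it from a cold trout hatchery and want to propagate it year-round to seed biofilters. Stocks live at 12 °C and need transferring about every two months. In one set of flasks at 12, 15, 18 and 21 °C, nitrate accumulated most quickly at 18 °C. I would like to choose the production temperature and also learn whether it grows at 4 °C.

Choosing 18 °C today could commit you to a temperature at which each production batch is slower than the last. Your flasks show only how cells raised at 12 °C perform during their first few generations in the warmth. A cold-adapted culture can lead at first and still be losing speed in its third passage. Evidence for this is limited to a single ammonia oxidizer, so treat it as a possibility to test in your bacterium.

Begin with one active stock and inoculate triplicates at 4, 9, 12, 15, 18 and 21 °C. Use your usual nitrite medium and a 20% inoculum, and measure the nitrate carried over. Sample the warm flasks roughly twice a week and the cold ones every two to four weeks, adjusting to their pace.

For each flask, regress ln(nitrate) on time over the exponential stretch, after subtracting any nitrate supplied by the fresh medium. Note the final nitrate as well. If warmer flasks stop sooner with less product, they are inhibited, however well they began.

The decisive work is serial transfer. Keep the 15, 18 and 21 °C lines going for at least three passages beside a 12 °C control. Use the same dilution and the same nitrate threshold every time, such as two-thirds conversion. An inoculum fraction f permits log2(1/f) doublings, so even three passages at 20% cover only about seven generations.

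Graph the rates by passage, and rule out temperatures where rate or final nitrate continues to sink against the control. Extend doubtful lines, and leave modeling until the rates level off. Run production at the fastest stable temperature, which may still be 18 °C, and record short-lived activity separately.

Reserve at least a year for the 4 °C question. Include sterile blanks, track evaporation, and confirm any apparent growth at the extremes with cell counts.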